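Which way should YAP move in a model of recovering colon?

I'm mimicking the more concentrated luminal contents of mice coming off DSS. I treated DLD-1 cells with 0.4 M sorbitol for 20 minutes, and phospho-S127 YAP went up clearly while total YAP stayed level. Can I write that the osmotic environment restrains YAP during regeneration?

Best answer: That blot cannot support the claim. Colonic contents gain only about 100 mOsm/kg during early repair, equivalent to 0.1 M sorbitol, and YAP's response can change sign with dose. Phosphorylation climbs at 0.2 M and above, but around 0.1 M it drops and target genes turn on. This requires OXSR1 and apparently not NLK.

Repeat at 0.1 M for 20 minutes, normalize phospho-S127 to total YAP, and measure CTGF and CYR61 transcripts. Not every lab sees the same pattern, so include 0, 0.05, 0.2 and 0.4 M at equal density to check for the reversal in DLD-1.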